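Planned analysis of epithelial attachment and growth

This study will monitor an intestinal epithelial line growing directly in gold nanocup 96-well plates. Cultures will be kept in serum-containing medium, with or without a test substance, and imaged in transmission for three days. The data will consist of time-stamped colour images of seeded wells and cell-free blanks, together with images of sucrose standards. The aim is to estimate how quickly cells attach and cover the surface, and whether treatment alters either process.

Surface preparation will largely determine data quality. Only cell material adjacent to the gold is detected, so relying on serum for adhesion sacrifices signal. Our default is polyethyleneimine (PEI), which is expected to outperform bare gold, poly-L-lysine and collagen IV for Caco-2.

1. Wells and blanks will be incubated with 50 µL of sterile 100 µg/mL PEI for two hours at 37°C and washed twice with sterile water, because residual PEI is toxic.
2. A cell-free baseline will then be recorded in warm treatment medium.
3. Each culture will start with 20,000 cells in 100 µL of matching medium, as half that number yields patchy signals.
4. Frames taken every 15 minutes will be analysed in the channel most responsive to sucrose. Covered area and amplitude will be derived from pixel intensity minus mean cell-free background.
5. Crystal violet staining will establish whether a plateau represents full coverage.

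Support for these settings is narrow, and findings elsewhere are mixed. A pilot will therefore compare coatings with bare gold and titrate PEI and cell number. Uncoated treatment wells will show whether PEI conceals effects on attachment.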